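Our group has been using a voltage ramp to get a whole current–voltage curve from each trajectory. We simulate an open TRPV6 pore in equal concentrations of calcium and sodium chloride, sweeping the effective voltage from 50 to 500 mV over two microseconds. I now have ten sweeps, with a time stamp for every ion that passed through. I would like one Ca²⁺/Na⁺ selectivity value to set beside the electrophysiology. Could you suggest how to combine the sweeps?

Separate the crossings by voltage before combining anything. The fast, high-voltage portion of each sweep will dominate a pooled count, and that is where simulated selectivity can disappear. Calcium excludes sodium by occupying the filter, and strong driving can defeat this block. Pooling could therefore understate the preference severely, perhaps more than tenfold.

1. Assign each crossing its effective voltage, V = fELz, using the charge-scaling factor, instantaneous field and box height. Report ratios in separate voltage bins.
2. Your sweeps spend only about two microseconds in total at or below 100 mV. Add constant-voltage replicates in that range, planning for tens of microseconds.
3. Run calcium-free controls at low and high voltage, and compare sodium conductance and filter occupancy with the mixtures.
4. Divide the low-voltage calcium count by the sodium count and attach an exact binomial interval. Set this beside the experiments, noting differences in solutions and measurement.

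CaV1 models can lose their preference by 200 mV. TRPV simulations trend similarly, but their threshold is uncertain, so use your bins to look for it.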